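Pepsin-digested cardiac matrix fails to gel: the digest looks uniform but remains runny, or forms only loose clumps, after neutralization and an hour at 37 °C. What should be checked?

Check the final pH, salt and matrix concentration first. Cardiac matrix makes a soft gel at best, so small errors can leave it liquid. Working on ice, bring the digest to pH 7.4 with NaOH, add one ninth of the digest volume of 10x PBS, and recheck the pH. Add the base gradually with mixing, since local overshoot can cause clumps. Aim for 6 to 8 mg/mL after all additions, and leave it undisturbed at 37 °C. If it stays weak, try 0.5x final PBS, as lower salt speeds gelation.

Next, suspect the digestion, because a uniform appearance does not prove that the collagen has dissolved. Use finely milled matrix at 10 mg/mL with 1 mg/mL fresh pepsin in 0.1 M HCl, stirred for about 48 hours at room temperature. If you use 0.01 M HCl, check that the pH stays near 2. Spin an aliquot: a large pellet suggests underdigestion, while a watery digest with little pellet suggests overdigestion or damaged collagen. Sampling at 24, 48 and 72 hours will find your window.

The third possibility is the starting material. Residual SDS disrupts fibril assembly, so add water washes well past the end of foaming, and confirm with a methylene blue assay if you can. Heat during milling and irradiation can also prevent gelling, so mill cold and test unsterilized powder.

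To separate these quickly, neutralize 200 µL aliquots at 6 and 8 mg/mL, each in 0.5x and 1x PBS, using 1 M NaOH to limit dilution. Include collagen I as a control, and invert the tubes after an hour at 37 °C. If the control fails too, remake your neutralizing solutions. If only the matrix fails, run the digestion time course, then try rewashed material.

If you need a gel in the meantime, blending in collagen I at 1 to 2 mg/mL final usually works, provided you include a collagen-only control.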